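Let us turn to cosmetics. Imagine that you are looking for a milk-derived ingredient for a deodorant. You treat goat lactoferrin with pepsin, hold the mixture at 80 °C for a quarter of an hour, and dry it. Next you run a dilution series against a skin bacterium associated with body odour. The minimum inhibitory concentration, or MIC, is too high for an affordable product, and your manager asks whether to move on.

First, test it unheated. Heat can cost a lactoferrin digest roughly twentyfold in potency, though evidence is thin and your system may differ. Lactoferricin survives heating, but your mixture's activity may come from other components. So split a fresh digest. Heat half as before, and stop the rest by slowly stirring in 1 M sodium hydroxide to a steady pH of 8.0. Match pH and salt, then divide the heated MIC by the unheated one. Four or more, across independent digests, suggests that your preparation was hiding activity.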